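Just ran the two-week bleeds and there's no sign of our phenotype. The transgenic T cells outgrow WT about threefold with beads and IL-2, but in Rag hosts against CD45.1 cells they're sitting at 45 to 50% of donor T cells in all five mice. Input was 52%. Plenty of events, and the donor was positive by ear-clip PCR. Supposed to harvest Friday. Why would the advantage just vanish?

Most likely the two assays are asking different questions. Beads and IL-2 give strong TCR, CD28 and IL-2 signals, whereas expansion in Rag hosts runs on IL-7, self peptide and gut antigens. Your transgene may only help with the former, and 45 to 50% from 52% is essentially a tie.

The comparator may also be hiding a real advantage, especially if your cultures used littermate WT. In CD45.2 Rag hosts, CD45.1 CD8s can finish severalfold ahead of wild-type CD45.2 CD8s in the spleen while CD4s stay even, so a tie could be a gain for your CD8s. A littermate versus CD45.1 transfer would reveal that. Pooled T cells can also conceal a gain in one subset, so split the bleeds and input by CD4 and CD8 if you stained for them. Finally, ear PCR shows that the transgene is present, but it may be poorly expressed without strong activation.

I'd still harvest Friday. Count both subsets in spleen and in peripheral and mesenteric nodes, stain for Ki-67, and check transgene RNA or protein in sorted cells. Put some of the recovered mixture back on beads and IL-2 too. If the advantage returns, the cells have kept their phenotype, and it is either stimulus dependent or masked in vivo. If it doesn't, look at expression and test fresh transgenic cells against both WT strains in culture.

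For the next round, include the littermate control group as the baseline for each subset, and challenge with immunization or infection, which is closer to what the beads provide.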